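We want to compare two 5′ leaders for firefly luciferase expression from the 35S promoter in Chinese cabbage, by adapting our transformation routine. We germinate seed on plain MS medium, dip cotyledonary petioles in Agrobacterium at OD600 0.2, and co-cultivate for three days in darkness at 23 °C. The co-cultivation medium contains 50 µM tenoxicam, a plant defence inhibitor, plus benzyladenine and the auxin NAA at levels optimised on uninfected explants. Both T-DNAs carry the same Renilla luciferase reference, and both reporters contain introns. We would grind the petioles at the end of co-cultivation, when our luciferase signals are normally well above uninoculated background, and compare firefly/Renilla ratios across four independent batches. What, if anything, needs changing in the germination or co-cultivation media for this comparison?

The comparison requires enough transient expression to measure, a signal that comes from plant cells, and a ratio that reflects the leader. Each medium needs changing only if it compromises one of these.

The germination medium supplies the explants. Plain MS introduces no selective agent or inhibitor, and both constructs will be tested on seedlings raised in the same way, so it creates no bias between them.

Delivery is the next consideration. No acetosyringone is listed, and the hormone levels were optimised without infection, so neither T-DNA transfer nor later regeneration is necessarily optimal. However, luciferase signals are already well above background at the intended harvest time, which shows that delivery is adequate. Regeneration, Agrobacterium overgrowth and later browning do not matter for tissue ground on day three.

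An uninoculated background would not reveal luciferase made by Agrobacterium, in which the 35S promoter can be active. Both reporters contain introns, however, and bacteria cannot splice them, so the activity can be attributed to plant cells.

Tenoxicam could alter the number of cells transformed, and benzyladenine and NAA could alter cell division and overall expression. Because Renilla is on the same T-DNA and is identical in both constructs, the ratio largely cancels these effects. Direct inhibition of either luciferase by carried-over compound would be diluted on extraction and, since the enzymes are the same for both leaders, would scale both ratios alike.

A leader-specific response would not cancel. Auxin, for example, can influence translation through upstream open reading frames. Nothing stated suggests that these leaders were chosen for such regulation, and any difference would still be a real difference in expression in these explants. This limits extrapolation to other tissues, as any single assay condition would. Removing the hormones would merely substitute another physiological state, while risking a signal that is already dependable.

Finally, variation between seedlings and infections is addressed by the internal reference and by comparing the leaders within each of four independent batches.

Nothing needs changing in either medium, and the comparison should proceed as planned.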